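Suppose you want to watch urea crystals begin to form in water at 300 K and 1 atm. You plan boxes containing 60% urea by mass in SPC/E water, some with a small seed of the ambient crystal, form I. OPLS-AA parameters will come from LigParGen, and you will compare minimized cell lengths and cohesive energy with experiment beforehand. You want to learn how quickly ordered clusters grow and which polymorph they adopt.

**1. Would passing the planned checks justify starting?**

No. LigParGen's urea and tabulated OPLS-AA are, for practical purposes, two force fields. With LigParGen, concentrated solutions can be roughly 10% too dense, and diffusion can nearly halt under supersaturation. Form I can also collapse to an amorphous solid, although the basis for that is narrow: one case, classified by appearance. Minimized lengths can still be close to experiment, and even the collapsed solid can have a plausible cohesive energy. Stalled growth could therefore be an artifact that neither check reveals.

**2. How should you validate a model?**

First, prepare complete generated and tabulated parameter sets, and add GAFF-D3, the urea-optimized GAFF with RESP-D3 charges. Don't just exchange charges. LigParGen's stronger charges probably cause overbinding, but its carbon Lennard-Jones parameters also differ and it includes another angle term.

Second, build experimental form I and run each model for about 10 ns at 300 K and 1 atm, letting every axis scale independently. The starting form matters, because LigParGen can settle into a different crystal when started from high-pressure form IV.

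Third, and most importantly, view the packing throughout the run. It must keep the experimental arrangement. Cell lengths should fluctuate about steady values near experiment, with a and b equal on average. If all models fail, review the setup and try another force field.

Fourth, simulate solutions with each surviving model, and compare density and diffusion with experiment at matching concentrations.

**3. Which model suits this project?**

Tabulated OPLS-AA reaches form I from either starting crystal and gives solution densities within about 5%, but diffusion is too fast. GAFF-D3 preserves form I and better matches diffusion and cohesive energy, but form IV also survives with almost equal energy. Both overestimate crystal density. Since growth speed is your first question, use GAFF-D3 once validated, and cross-check the polymorph with tabulated OPLS-AA.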